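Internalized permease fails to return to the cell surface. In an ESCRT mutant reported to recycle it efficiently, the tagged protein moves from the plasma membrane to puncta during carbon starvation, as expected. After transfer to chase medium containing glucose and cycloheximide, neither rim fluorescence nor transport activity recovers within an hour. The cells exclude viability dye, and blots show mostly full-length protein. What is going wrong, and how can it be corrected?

The likeliest cause is the cycloheximide. It can prevent detectable recycling of Fur4 even in an ESCRT mutant, though the mechanism is unknown and other permeases may differ. Leave it out and use promoter shutoff so that new synthesis cannot mimic recycling. With a GAL construct, add glucose for 20 minutes before starving. To confirm the cause, split the starved culture into glucose with and without drug, and compare rim fluorescence and uptake at 15, 30 and 60 minutes. Only the drug-free half should recover.

Substrate in the chase medium is the next suspect, because it sends recycled permease straight back inside. YPD and complete synthetic media contain uracil and amino acids, so wash the cells and chase in defined glucose medium lacking the substrate.

If there is still no recovery, shorten the starvation and check with FM4-64 that the protein has not reached the vacuole membrane. Then test untagged permease by uptake, ideally in the published strain, since the tag or background may prevent recycling.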